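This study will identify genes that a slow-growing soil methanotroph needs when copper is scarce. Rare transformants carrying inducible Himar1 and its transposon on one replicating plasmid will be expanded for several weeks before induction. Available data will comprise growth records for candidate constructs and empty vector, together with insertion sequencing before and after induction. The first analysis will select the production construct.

We will select the most active enzyme whose carriers keep pace with empty vector under selection for the full production period. Initial colonies will not qualify a construct, because losses from leaky transposition compound every generation. Hyperactive C9 would be preferred for brief expansion on a temperature-sensitive plasmid. If its transformants fail or decline here, we will adopt E137K alone under combined promoter and riboswitch control. Support for that design comes from Chlamydia, so we will repeat the passage check and confirm that induction adds unique chromosomal junctions.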